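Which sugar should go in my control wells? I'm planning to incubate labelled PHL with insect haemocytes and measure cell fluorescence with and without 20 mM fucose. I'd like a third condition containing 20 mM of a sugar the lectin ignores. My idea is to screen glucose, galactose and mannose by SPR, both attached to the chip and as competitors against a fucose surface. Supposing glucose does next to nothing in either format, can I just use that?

You would be labelling a real ligand as inert. Glucose competes poorly against fucose but binds PHL in the low millimolar range, so 20 mM would fill most of its sites. Galactose looks inactive in both your formats and binds about as tightly as fucose. Only mannose is really weak, and competition won't reveal that difference.

Choose by isothermal titration calorimetry. Titrate 50 µM PHL with twenty 2 µL injections of 20–50 mM sugar at 25°C, using identical buffers, subtracting a sugar-into-buffer blank and running fucose as a positive control. Raise concentrations as needed to finish severalfold above Kd. For weak curves, fix stoichiometry at a few plausible values and confirm that Kd barely moves. Repeat anything flat at a second temperature.

Then calculate occupancy as [sugar]/(Kd + [sugar]). Even a Kd of 50 mM would mean nearly 30% at your dose. Drop glucose and galactose, and titrate mannose first. Keep it if its occupancy at 20 mM is negligible, and otherwise move on to another candidate.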